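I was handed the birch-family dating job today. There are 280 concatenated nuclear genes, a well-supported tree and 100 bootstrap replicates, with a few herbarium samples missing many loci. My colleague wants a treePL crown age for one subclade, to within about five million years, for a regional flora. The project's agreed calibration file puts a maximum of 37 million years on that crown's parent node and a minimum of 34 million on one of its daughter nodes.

The calibrations sit directly on either side of my node, only three million years apart. A crown cannot be older than its parent or younger than its daughter, so every valid run must put it between 34 and 37 million years.

I would worry if the only calibration were on a distant node outside the group. The age would then follow the ratio of crown depth to calibrated node depth, and realigning outgroups or dropping patchy samples could move it a long way on the same backbone. Bootstraps of one matrix would hide that, and I would need to date alternative alignments and filters.

Here the herbarium samples may affect branch lengths, but they cannot push this date outside a window that is already narrower than my colleague needs. Rebuilding the matrix would not change the flora's account.

I will therefore cross-validate smoothing, date the best tree and the existing replicates, and send the age with its bootstrap interval. My covering note will say that the precision comes mainly from the two bounds and that the date depends on their being right.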